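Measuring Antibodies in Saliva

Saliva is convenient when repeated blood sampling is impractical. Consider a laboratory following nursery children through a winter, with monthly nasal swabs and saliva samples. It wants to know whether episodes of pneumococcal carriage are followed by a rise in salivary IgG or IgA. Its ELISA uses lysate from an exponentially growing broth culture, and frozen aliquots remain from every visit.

A lysate ELISA detects antibodies only to what the bacteria were making at harvest. During carriage, pneumococci form biofilms, and a substantial share of their proteins differs from that of free-floating cells. Serum antibodies induced by carriage accordingly react more strongly with biofilm lysate. A flat time course on broth lysate should therefore be accepted only after both coatings have been tried.

The choice of strain comes first, because weak biofilm formers offer little advantage. Washed, dried 24-hour cultures are stained with 0.1% crystal violet and rinsed, and the dye is dissolved in acidified ethanol and read at 595 nm.

A strong former is diluted 1:100 in Todd-Hewitt broth containing 0.5% yeast extract and left still in a 100 mm polystyrene dish for 24 hours at 37°C under 5% CO₂. After the medium is discarded, the adherent layer is gently washed twice with PBS, collected in 1 mL PBS, and pelleted. A companion broth culture is harvested at an optical density of 0.3–0.5.

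Both pellets are incubated at 37°C in Tris-buffered saline containing 1% Triton X-100, deoxycholate and SDS until clear. Protein is measured by BCA and checked on a stained gel. Each lysate is coated overnight at 4°C at 2 µg/mL in PBS, with equally low residual detergent.

Every specimen and negative control is then titrated on both. Saliva needs much less dilution than the 1:1,000 typical of serum. Both readings are reported, together with the ratio (biofilm signal − background) / (broth signal − background), which becomes unstable as its denominator nears zero. An unencapsulated derivative helps assess binding to capsule, while swab densities indicate exposure.

The evidence is limited, concerns serum, and is weaker for IgA than for IgG. Dish biofilms also only approximate nasal growth. Any advantage in saliva must therefore be established from the paired readings, separately for each isotype.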